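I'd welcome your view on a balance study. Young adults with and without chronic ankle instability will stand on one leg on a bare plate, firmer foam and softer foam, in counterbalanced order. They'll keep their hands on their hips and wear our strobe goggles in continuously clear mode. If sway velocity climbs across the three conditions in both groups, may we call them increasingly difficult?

Ranked conditions can mislead when each step strengthens one disturbance and weakens another. Strobe levels are like this, since longer opaque phases hide more but flicker more slowly. On firm ground, healthy sway plateaus by about 50% occlusion, and unstable ankles may do worse at the faster level.

For that to matter, however, the strobe timing must differ between conditions. Your lenses stay clear throughout, and only the surface changes. Foam softness does behave as a dose, with softer foam raising sway further in both populations. Calculate each person's percentage increase over the bare plate, analyse the surfaces in order, and report that result as graded difficulty.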